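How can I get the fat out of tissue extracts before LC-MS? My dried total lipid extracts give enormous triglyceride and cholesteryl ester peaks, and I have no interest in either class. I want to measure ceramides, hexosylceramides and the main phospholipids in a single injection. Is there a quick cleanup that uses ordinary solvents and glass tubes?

Partition once between 2 mL of hexane and 1 mL of methanol containing an accurately measured 2% water, and keep the lower layer. This removes most triglycerides and cholesteryl esters while retaining phospholipids and hexosylceramides. Avoid the usual 95% methanol, because water drives ceramides into the hexane, with no evident sparing of short chains. Against anhydrous methanol, expect about a quarter less ceramide signal at 2% water and less than half the signal at 5%. Those estimates come from one tissue type, so check both layers with your own extract.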